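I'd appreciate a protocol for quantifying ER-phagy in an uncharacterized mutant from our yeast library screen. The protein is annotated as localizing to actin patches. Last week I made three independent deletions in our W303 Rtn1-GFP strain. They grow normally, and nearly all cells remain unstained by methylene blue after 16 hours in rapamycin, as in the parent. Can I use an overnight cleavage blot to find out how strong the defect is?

Yes, use the overnight blot. It becomes unusable when a library strain owes its health to a suppressor and the remade knockout dies during treatment, a particular risk with severe actin-patch defects. Your staining was done on newly made deletions at the intended endpoint, so that concern is already settled.

Grow the parent and all three isolates to log phase, take untreated samples, and add 200 ng/mL rapamycin. Harvest equal amounts of cells at 16 hours and blot for GFP, avoiding saturated bands. In every lane, divide the free GFP signal by the combined free GFP and Rtn1-GFP signals, then express that fraction relative to the treated parent. Repeat on separate days and look for agreement among the isolates.

Alongside this, measure Pho8Δ60 activity or GFP-Atg8 cleavage in strains carrying the same deletion. Reduced Rtn1-GFP cleavage with normal bulk autophagy supports a selective defect, while a fall in both points to a general one. You need neither a degron nor an earlier time point.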